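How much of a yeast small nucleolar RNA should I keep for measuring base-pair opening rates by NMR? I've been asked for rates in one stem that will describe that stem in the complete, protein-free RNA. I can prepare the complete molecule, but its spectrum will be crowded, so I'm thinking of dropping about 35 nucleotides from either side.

My rates are useful only if the same pairs survive. Boundaries matter in mouse AS-Uchl1 inverted SINE B2 RNA lacking magnesium: cutting 30 nucleotides per side disturbs the core, further 3′ cutting repairs it, and one nucleotide beyond that adds non-native peaks. Were this yeast RNA similarly touchy, I'd be timing the wrong pairs. So I'll overlay fragment and parent imino spectra in matching conditions. If the stem's peaks persist and nothing new appears, I'll proceed. Otherwise I'll rule out dimers, explore each end independently beyond failed cuts, and pick a fragment whose NOESY agrees with the parent's.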